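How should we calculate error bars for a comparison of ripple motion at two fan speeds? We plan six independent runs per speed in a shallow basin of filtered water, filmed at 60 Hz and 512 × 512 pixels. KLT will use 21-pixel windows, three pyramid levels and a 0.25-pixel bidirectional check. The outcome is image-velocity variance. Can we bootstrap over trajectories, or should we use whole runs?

Either calculation assumes that each track stays with one feature, yet your features are near copies of each other and change as you watch. In that setting, small patches probably get paired with the wrong partner now and then. The resulting leaps add variance, and resampling cannot remove a bias present in every run.

Your 21-pixel patches of water are smaller than the default 31, which can already make large false jumps. Both variances could be inflated, perhaps unequally, so a convincing fan effect might partly be a difference in tracking errors.

Change the tracking first. Widen the window to about 129 × 129 and use a single pyramid level. Relax the bidirectional check to roughly 8 pixels, or you may lose most trajectories. The size of the benefit isn't established, so view overlaid tracks at each fan speed and check for isolated spikes.

Then subtract the mean velocity over all trajectories in a run, and calculate one variance per run, noting that surviving tracks tend to understate it. Windows this large overlap and aren't independent, so base the error bars on the six runs per speed, all tracked with the 129-pixel, single-level settings.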